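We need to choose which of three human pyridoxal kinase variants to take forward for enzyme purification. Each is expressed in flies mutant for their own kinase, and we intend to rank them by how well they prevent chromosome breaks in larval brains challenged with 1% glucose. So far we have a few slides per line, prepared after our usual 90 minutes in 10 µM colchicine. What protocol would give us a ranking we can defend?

Your ranking rests on metaphase spreads, and your lines may not yield those equally well. Under this glucose challenge, colchicine leaves spindles standing in roughly 40% of the mutant's mitotic cells, whereas wild type arrests properly. A weak variant might behave like the mutant and a strong one like wild type. Having tyrosine present throughout should bring the mutant figure down to about a fifth.

To make the medium, warm 0.7% NaCl and stir in 0.31 mg/mL tyrosine (1.7 mM), which dissolves reluctantly. Once it has cooled, supplement it with 10% fetal bovine serum. Use it for every variant, the untransformed mutant and wild type, each with and without 1% glucose.

Place the brains in 2 mL at 25°C. After 150 minutes, bring that same dish to 10 µM colchicine. Wait another 90 minutes, then swell the brains in hypotonic solution and fix them.

Your target is 800 metaphases per group, spread over eight brains or more. Express damage in each brain as 100 × aberrations / metaphases, and rank the variants on those values. Should any group have chromosomes too fragmented to count, use the percentage of damaged cells across the whole experiment.

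Build in two checks. First, watch for anaphases and stain companion brains for tubulin, recording what share of mitotic cells still have spindles. Tyrosine will not remove them all, and its benefit is known for just one fly allele. Second, score glucose-challenged mutants with tyrosine omitted. It does not seem to alter breakage, so your existing slides are still useful, but there is little evidence on this yet.

You may be tempted by 1 mM pyridoxal phosphate, which also aids arrest. Save it for a separate rescue control. It is the enzyme's product and suppresses breaks, so it could make a poor variant look functional. Whether extra colchicine or a longer exposure would work is unknown.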